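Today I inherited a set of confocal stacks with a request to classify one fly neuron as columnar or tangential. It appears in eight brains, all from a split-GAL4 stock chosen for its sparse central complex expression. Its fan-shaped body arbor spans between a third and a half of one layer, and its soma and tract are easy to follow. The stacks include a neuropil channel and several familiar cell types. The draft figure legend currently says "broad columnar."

Images like these arise when two hemidrivers overlap in a cell and switch on a reporter. The machinery that reveals the neuron is therefore also operating inside it, and may affect its growth. A tangential cell shortened this way could look columnar in every brain, however bright the stain. The evidence for such shortening is slim and toxicity is an untested explanation, so I need controls.

I will start with arbor width over layer width, checking whether the edges follow anatomical boundaries. Then I will measure the familiar types, crowded brains included, against the same types in other lines. If several fall short only in this stock, I cannot trust it for extent.

The deciding step is finding this soma, tract and set of other arbors in an electron microscopy volume from a different genotype. A full span there means I use the full span and drop "columnar." A matching partial arbor means the shape needs no correction.

If I find no match, the legend will say "putative, eight cells from one line, width possibly underestimated," and any modeling will use both widths.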